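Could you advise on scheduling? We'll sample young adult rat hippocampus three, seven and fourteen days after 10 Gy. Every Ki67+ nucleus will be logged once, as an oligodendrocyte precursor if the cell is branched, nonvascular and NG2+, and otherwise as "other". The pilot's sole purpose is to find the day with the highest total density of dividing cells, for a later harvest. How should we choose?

Your categories depend on one marker in stressed tissue, where unrelated cells may share it. Chromatin researchers meet this with MPP8, a protein used to track the HUSH complex that also binds DNA sites without it. In your rats, dividing microglia rise about eightfold at a week and can be branched and NG2+ without a lesion, inflating precursor counts unless Iba1+ cells are excluded.

That matters only if your decision uses the split. A misfiled microglial cell still adds exactly one to your total. Keep the stain as planned, sum both categories per cubic millimeter for each rat, and harvest on the day with the highest mean.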